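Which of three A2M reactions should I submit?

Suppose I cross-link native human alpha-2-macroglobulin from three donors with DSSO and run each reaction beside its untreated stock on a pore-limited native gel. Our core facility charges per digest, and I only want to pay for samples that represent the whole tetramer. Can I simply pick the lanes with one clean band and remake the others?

Bands on that gel form as protein is driven through ever smaller pores until it nearly stops, so they show what is still together at the end of the run. That need not match the tube. DSSO-treated native A2M gives some dimer on these gels, yet behaves as a tetramer in size-exclusion chromatography. Whether the dimers form during the run or a few exist beforehand remains open. Picking only single-band lanes could have you remaking three usable samples.

Instead, make a solvent-only control for each donor. Run each pair at matched concentrations on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4, and collect only well-resolved tetramer fractions.

A control that falls apart means the preparation or column conditions need attention. Where the control is sound but too little treated tetramer can be collected, remake that reaction with less DSSO. Submit every sample that gives enough of the intact peak, including those that still show two bands.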